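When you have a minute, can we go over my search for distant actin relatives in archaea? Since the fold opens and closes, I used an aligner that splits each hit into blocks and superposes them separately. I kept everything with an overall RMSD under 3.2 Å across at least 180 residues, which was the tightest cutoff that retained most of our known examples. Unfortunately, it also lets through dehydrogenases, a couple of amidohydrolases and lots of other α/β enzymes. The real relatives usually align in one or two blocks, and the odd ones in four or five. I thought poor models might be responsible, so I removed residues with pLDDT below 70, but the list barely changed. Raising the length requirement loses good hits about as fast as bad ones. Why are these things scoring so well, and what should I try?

They score well because the overall RMSD is calculated after each block has been superposed separately. Most α/β enzymes contain similar strand and helix units, so four or five independently placed pieces of about 40 residues can match actin even when their overall arrangement is wrong. Your cutoff charges nothing for that freedom. Extra blocks also add length, which is why raising that requirement doesn't help.

Keep each hit's residue matches, but recalculate RMSD from one rigid superposition of the original coordinates, with outlier rejection off. Wrongly arranged pieces should now fit badly. Real opening and closing also raises this RMSD, so use both open and closed queries and keep the best score.

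Filter the existing results to one or two blocks as a quick check, but still rescore rigidly, since even limited or penalized hinges flatter false hits. For plausible hits that then score poorly, look for substantial blocks, starting around 70 to 80 residues, and check that the break makes sense for motion between actin's two lobes. The chain crosses between the lobes twice, so a sequential aligner may need three blocks for a real closure. Allow that if your known examples need it and the first and last blocks move together.

Rank by rigid RMSD minus m times matched length, lower being better. Choose m and the cutoff using your known relatives, with the dehydrogenases and amidohydrolases as negatives, and hold some families back to test the cutoff.

If separation remains poor, search rigidly with TM-align or Foldseek's TM-align mode using several queries, including actin, MreB, crenactin and ParM. A query-normalized TM-score around 0.5 is a reasonable starting point. You can also search with each lobe separately and require both to hit the same protein, which sidesteps the hinge altogether.

Expect Hsp70 and sugar kinases to survive, because they really share the fold. Check the conserved ATP-binding motifs, then use profile comparisons and a tree including those families to identify the closer actin relatives.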